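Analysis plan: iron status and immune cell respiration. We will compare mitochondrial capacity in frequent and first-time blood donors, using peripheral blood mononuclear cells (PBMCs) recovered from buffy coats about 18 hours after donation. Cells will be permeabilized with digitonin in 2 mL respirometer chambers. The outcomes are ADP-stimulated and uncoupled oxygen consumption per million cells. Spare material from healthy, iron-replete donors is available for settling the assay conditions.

The digitonin dose will be selected from complete pilot runs. In PBMCs, titration with rotenone, succinate and ADP is biphasic, and its peak marks a dose that depresses uncoupled respiration later in the protocol.

Separate chambers containing at least 5 million healthy cells/mL will receive 2, 3, 4, 5 or 6 µg/million cells, with pyruvate and malate. After 15 minutes, ADP, glutamate and succinate will give ADP-stimulated capacity (P). Careful FCCP titration without oligomycin will give uncoupled capacity (E). The rate remaining after rotenone and antimycin A will be subtracted from both.

We will adopt the dose with E/P nearest 1 at which both rates remain high. Too little digitonin restricts ADP entry and underestimates P, whereas too much lowers first E and then both.

Pilot cells will also be 18 hours old, because storage increases digitonin sensitivity. Since this dosing guidance rests on limited evidence, we will confirm our choice in further healthy buffy coats. Study runs with E/P or P/E below 0.8 will be flagged, and any exclusions reported.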